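When two processes can produce the same reading, disabling one may scarcely move the needle.

Malaria parasites both manufacture isoprenoid lipids and salvage substitutes from their surroundings. Fosmidomycin stops the manufacture, but salvage from plasma cushions the blow. Take the lipids out of the plasma and less drug is needed to halt growth.

Fly memory neurons made to express the channel NaChBac for several days almost stop firing. Their axons nevertheless give normal calcium responses, probably because slow voltage swings still open calcium channels. Imaging alone would pronounce them healthy.

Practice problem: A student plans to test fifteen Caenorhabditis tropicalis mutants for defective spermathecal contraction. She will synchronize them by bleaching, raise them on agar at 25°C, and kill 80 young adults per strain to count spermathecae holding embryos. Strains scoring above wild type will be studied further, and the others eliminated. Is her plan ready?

She too is judging a mechanism by a result that something else might sustain, which tends to hide its failure.

| System | Disabled | Substitute | Reading |
|---|---|---|---|
| Parasite | Synthesis | Salvage | Growth |
| Neuron | Spikes | Probably slow depolarisation | Calcium |
| Worm | Spermathecal squeeze | Possibly body movement | Occupancy |

Her likely error is eliminating a real regulator. In C. elegans, a knockdown can look normal when counted off the plate but fail most transits when immobilized. With only one gene as evidence, and a different species, she has reason to check.

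She should keep high scorers and film the remainder before eliminating any. She can try 5% agarose pads with 0.05 µm beads, first verifying that wild types complete transit on them. Each early ovulation should be followed until exit or for 30 minutes. Five movies miss a 30% failure rate about one time in six, so ten per strain is safer.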